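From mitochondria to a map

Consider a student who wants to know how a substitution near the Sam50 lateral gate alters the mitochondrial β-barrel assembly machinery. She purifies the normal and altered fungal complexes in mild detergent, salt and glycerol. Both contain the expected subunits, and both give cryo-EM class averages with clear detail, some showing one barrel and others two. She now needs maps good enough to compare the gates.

Most people would first collect more images and keep the one-barrel classes. This spends protein and microscope time on particles destined for rejection. Using the two-barrel classes is no remedy, because these inverted pairs form after extraction, and their open gates confound the effect of the substitution.

The more useful intervention comes at the bench. Arginine at 200 mM is included before detergent meets the membranes and is maintained through affinity washing and elution, with the pH checked after its addition. It can be omitted from the subsequent size exclusion step. The population shifts toward single complexes, although some pairs persist and the mechanism is uncertain.

Such additives are found in two stages. Purified protein is first heated from 20 to 95 °C at 1 °C per minute, beside buffer and water controls, to identify compounds that delay unfolding or aggregation. Because a stable protein may still be dimeric, candidates are then supplied from extraction onward and assessed by blue-native PAGE against untreated material. The right dose is the lowest that leaves mostly single, complete complexes after concentration.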